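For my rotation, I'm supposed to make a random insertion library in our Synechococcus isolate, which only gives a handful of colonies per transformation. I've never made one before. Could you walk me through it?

With so few transformants, I'd try delivering a transposon by conjugation from E. coli. A Tn5 suicide plasmid such as pRL27 is a reasonable start, using a diaminopimelate (DAP) requiring donor such as WM3064.

- First, find the lowest kanamycin concentration that kills your isolate on plates, testing about 5 to 50 µg/mL. Check that single cells form colonies, since poor plating can masquerade as poor transformation.
- Wash the donor and exponentially growing recipient, mix at several ratios, and leave on filters for a day in dim light. Use your usual agar with DAP and 5% LB.
- Wash, then plate with kanamycin and without DAP. Include a recipient-only control and allow one to three weeks.
- Map insertions in ten to twenty colonies, checking that they differ and lack plasmid backbone.
- Scale up from the pilot yield. A few thousand mutants suit a visual screen, while Tn-seq needs tens of thousands.
- Maintain selection so the multiple chromosome copies can segregate, then pool and freeze in about 5 to 8% DMSO. Test a thaw.

If yields stay low, suspect restriction and try a donor carrying suitable methylases. The fallback is a replicating plasmid with inducible transposase, which needs few transformants but takes longer to build. If you build it with the hyperactive Himar1 C9 transposase, check that uninduced transformants survive passage as well as an empty-vector control. Some hosts seem not to tolerate leaky C9, so if yours fail or decline, try the milder Himar1 E137K with a riboswitch to reduce leak. Start cultures now, and agree with your supervisor that a validated pilot would be a good rotation result.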